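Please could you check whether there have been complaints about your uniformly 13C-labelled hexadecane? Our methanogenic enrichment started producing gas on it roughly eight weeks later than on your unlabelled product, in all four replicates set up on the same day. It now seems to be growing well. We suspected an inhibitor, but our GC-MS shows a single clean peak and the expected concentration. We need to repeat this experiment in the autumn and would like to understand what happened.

I can't access complaint records, so send the manufacturer both lot numbers and ask about complaints, residual solvents and catalyst metals. My best bet is the labelling itself. Methanogenic cultures can start one to two months later on uniformly 13C-labelled hexadecane, although ordinary carbon isotope effects are small. The cause is unknown and the delay may vary between cultures, so rule out the alternatives.

- GC-MS misses inhibitors such as metals, involatile residues and anything eluting during the solvent delay. Check by headspace GC, and pass the hexadecane through activated silica in hexane, then evaporate the solvent completely.
- Delivery may have differed. Hexadecane solidifies at about 18 °C, so warm both stocks, degas them and coat equal amounts onto the same carrier.
- Degradable impurities could have given the unlabelled bottles a head start. Suspect this if their early methane was slight and then paused.

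Before autumn, set up triplicates with labelled, cleaned labelled, unlabelled and a 1:1 mixture at the full dose of each, plus substrate-free controls. Use the parent culture, as the recovered one may have adapted. A delayed mixture suggests an inhibitor if cleaning also removes the lag. If all fed bottles start together, suspect handling. Another lot is worth trying, but may lag too.

For the repeat, allow up to twice the unlabelled incubation time, and harvest at matched methane production so that you compare the same growth stage. If you can't monitor methane, stagger the labelled harvests later and more widely than the controls, guided by this run, then pair bottles by conversion.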